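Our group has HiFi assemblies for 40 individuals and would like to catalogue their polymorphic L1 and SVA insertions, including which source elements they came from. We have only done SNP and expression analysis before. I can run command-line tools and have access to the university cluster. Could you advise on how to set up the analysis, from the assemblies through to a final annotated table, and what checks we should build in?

I'd call insertions from the assemblies, then trace sources through 3′ transductions, the flanking sequence that elements sometimes carry along. Expect only a minority to be traceable this way. Pilot everything on HG002 and two of your samples.

1. Check assembly completeness and phasing. You need both haplotypes, so reassemble with hifiasm if you only have primary contigs.
2. Call variants with PAV against T2T-CHM13, or GRCh38 if matching your SNP data matters more. Minimap2 with SVIM-asm is a lighter alternative.
3. Keep insertions of at least 50 bp and merge samples with Truvari, starting at 90% sequence and size similarity. Include deletions to capture polymorphic reference elements.
4. Annotate with SVAN, which reports family, structure and transductions, and cross-check with RepeatMasker. GraffiTE is useful if you also want to genotype short-read samples.
5. Accept sources where the transduction maps just downstream of a full-length element, including non-reference ones from your cohort. For SVAs with several hits, exclude those followed by poly(A), which are probably other transduced copies. SVA transductions can be as short as about 9 bp, often just the source's target-site duplication, so match short segments directly to candidate sources' flanks. Use unrelated flanks to gauge chance matches, and report rates with and without these calls. Check SVAs for 5′ transductions too, and leave ambiguous cases unassigned.
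6. Tabulate position, subfamily, length, strand, target-site duplication, poly(A) tail, genotypes, frequency, gene overlap, source and confidence.

Expect roughly 100 to 200 non-reference L1s and 50 to 100 SVAs per person. Compare with HGSVC calls, inspect about 50 in IGV, and score assembly gaps as missing genotypes. Watch for VNTR expansions in existing SVAs, which easily masquerade as new insertions.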